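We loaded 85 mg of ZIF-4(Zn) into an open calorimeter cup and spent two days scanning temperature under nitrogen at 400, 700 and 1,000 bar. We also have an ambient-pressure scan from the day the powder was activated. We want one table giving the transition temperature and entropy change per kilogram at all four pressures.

These peaks arise only from crystals that still switch, so Q/T = m·f·ΔS(active), where m is total mass and f is the active fraction. Within hours, and far below published collapse thresholds, nitrogen entering the pores can lastingly shift T by tens of kelvin and slash f, partly by forming a dense polymorph. Your first scan may therefore describe a different material.

Rescan the recovered powder widely for the table's ambient entry. Obtain mass fractions by diffraction above and below its transition. Then f = 1 − w(dense) − w(untransformed). Tabulate both Q/(mT) and Q/(mfT).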